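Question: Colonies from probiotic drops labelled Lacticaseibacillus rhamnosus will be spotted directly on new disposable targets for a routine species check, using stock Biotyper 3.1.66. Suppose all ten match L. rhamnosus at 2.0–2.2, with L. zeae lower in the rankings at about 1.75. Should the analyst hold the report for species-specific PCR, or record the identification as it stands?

Model answer: Carryover from earlier samples is excluded by the new targets.

Two close relatives appear in one ranking, and similarity searches can put such relatives in the wrong order, probably because their profiles overlap. On this library, directly spotted L. rhamnosus can lose to L. zeae despite having thirteen entries, so a top match to L. zeae at 1.7–2.0 calls for an L. rhamnosus test first.

That problem requires the wrong name to win, and it runs in one direction. Calls of L. rhamnosus itself are dependable. Here it ranks first, at species-level scores, and a relative trailing behind is unremarkable. The analyst should record L. rhamnosus and issue the report without extra PCR.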